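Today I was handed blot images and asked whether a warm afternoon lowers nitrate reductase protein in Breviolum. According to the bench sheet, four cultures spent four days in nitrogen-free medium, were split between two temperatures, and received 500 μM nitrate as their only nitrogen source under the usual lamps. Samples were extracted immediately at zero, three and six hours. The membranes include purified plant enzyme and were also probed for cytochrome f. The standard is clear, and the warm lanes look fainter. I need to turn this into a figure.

Before I measure faint bands, I want to know whether these cells had reason to make a strong one. Symbiodiniaceae left growing on plentiful nitrate can give little or no nitrate reductase signal, and comparing two such lanes would tell me very little. The bench sheet settles that. These cells were depleted, given nitrate in the light and collected within hours, with no ammonium to suppress the response. Ordinary densitometry is appropriate, and I have no reason to regrow anything.

1. I will choose unsaturated exposures from the original files, since clipped bands would distort any difference.

2. I will locate the band near 110 kDa, using the ladder and plant standard as guides, and look up whether its identity has been confirmed by peptide competition or mass spectrometry.

3. I will inspect cytochrome f near 32 kDa. Heat can affect photosynthetic proteins, so I will check against a total protein stain that it remains a fair loading reference.

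4. I will measure both bands in every lane with consistent boxes, subtract local background from each, and divide the nitrate reductase value by the cytochrome f value.

5. I will plot those ratios at zero, three and six hours, showing each culture separately. The zero samples tell me how far the signal rose from its baseline.

6. I will calculate the warm minus control difference within each parent culture at each later time, and report the mean with a confidence interval. There are four biological replicates, however many exposures were taken.

If the warm ratios are consistently lower, I will accept the straightforward reading that warming reduced the amount of enzyme present at those times after nitrate addition. My caption will refer to protein abundance. Antibodies also detect inactive enzyme, so any statement about assimilation would need activity or isotope measurements.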